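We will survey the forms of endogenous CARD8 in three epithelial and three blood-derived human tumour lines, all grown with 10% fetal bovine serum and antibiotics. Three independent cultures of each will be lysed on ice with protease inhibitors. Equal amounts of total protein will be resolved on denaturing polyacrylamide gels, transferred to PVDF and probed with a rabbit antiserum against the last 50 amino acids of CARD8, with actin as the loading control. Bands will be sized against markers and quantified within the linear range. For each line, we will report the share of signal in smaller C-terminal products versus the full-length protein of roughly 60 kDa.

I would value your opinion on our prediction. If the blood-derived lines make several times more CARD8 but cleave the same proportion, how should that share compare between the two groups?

Let's follow one CARD8 molecule from the cell to the blot. It either stays whole or cuts itself within its FIIND domain, leaving a C-terminal piece of roughly 30 kDa. The two halves remain associated until we denature them. The N-terminal half then goes unseen, while the intact protein and the C-terminal piece each carry one copy of the region our antiserum recognises. We therefore count each molecule once, and expression level cancels when we divide fragment signal by total signal.

Could we gain or lose fragment along the way? Blood-derived cells can be rich in proteases, but ice and inhibitors should keep cutting after lysis minor. The fragment could enter insoluble inflammasome assemblies, but we have no reason to expect much activation in unstimulated cultures. The two sizes may also transfer to PVDF with different efficiencies, which would shift the absolute share similarly in both groups.

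At detection, we might pick up an unrelated small protein. A constant cross-reacting band would inflate the share most where CARD8 is scarce, so let's try some illustrative numbers. With half the protein cleaved, we draw 50 fragment units out of 100 for epithelial cells and 200 out of 400 for blood cells. Adding 10 stray units gives about 55% and 51%. To open a gap of around 15 points, we would need a stray band as strong as all the epithelial CARD8, running where we would accept it as a product. That is possible with an antiserum, but nothing here suggests it. A band that failed to track full-length CARD8 would merit a knockdown check.

So we should predict about the same share in both groups. The blood-derived lines should show several times more signal in both the full-length and smaller bands, and within the linear range their proportions will match those of the epithelial lines.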